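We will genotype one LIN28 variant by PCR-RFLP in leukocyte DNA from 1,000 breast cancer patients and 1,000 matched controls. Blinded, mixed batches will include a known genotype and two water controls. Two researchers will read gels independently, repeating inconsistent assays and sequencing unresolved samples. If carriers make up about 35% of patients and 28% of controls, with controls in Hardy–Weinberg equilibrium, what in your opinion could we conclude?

The figures correspond to 350 carriers among patients and 280 among controls. The odds ratio is (350/650)/(280/720), or about 1.38, with a 95% confidence interval of roughly 1.15–1.67 and P near 0.001.

Incomplete digestion or faint bands could misclassify genotypes. To create this difference, however, errors would need to produce about 70 excess carriers specifically among patients. Blinded, mixed batches spread such errors across both groups, where they generally weaken an association. Known genotypes, independent readings and sequencing reduce them further, and Hardy–Weinberg equilibrium offers some additional reassurance. Genotyping error is therefore an unlikely explanation.

Ancestry differences could also shift carrier frequency, but a seven-point gap would require substantial imbalance, which is unlikely if matching covered ethnicity and region.

The result would support a modest association between carrying this variant and breast cancer in the sampled population, with about 38% higher odds in carriers. The final estimate should account for the matching factors. It would not show that the variant itself is causal, since it may tag a linked allele, and independent replication would establish how far the finding generalises.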